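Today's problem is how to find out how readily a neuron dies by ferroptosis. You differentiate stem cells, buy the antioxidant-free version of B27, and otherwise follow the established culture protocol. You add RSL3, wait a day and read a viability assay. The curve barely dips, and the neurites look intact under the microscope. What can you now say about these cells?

You can say little until you know everything in the bottle. Many neuronal recipes carry about 0.1 mM β-mercaptoethanol, or BME. You may remember that it turns cystine into cysteine and so gets around erastin. Surely RSL3, which hits GPX4 further down, is unaffected? That is the trap. BME can protect against RSL3 as well, so vulnerable neurons appear resistant.

Start by going through the ingredients for thiols and other antioxidants. Then take a single differentiation and make two arms that differ only in BME. Removal deserves most of your care. Replace the old medium, leave as little behind as you can, and keep BME out of that arm's drug dilutions. Pipetting an equal volume on top merely halves it. Make sure the neurons cope with removal when given vehicle alone.

Next, treat both arms for 24 hours with a twofold RSL3 series running from around 2 µM to under 1 nM. Each medium gets its own vehicle wells and cell-free blanks. Your percent viability is 100 × (treated − blank) / (vehicle − blank).

Divide the EC50 with BME by the EC50 without it to get the fold protection. If the protected curve never reaches halfway, use the top dose and call the ratio a lower bound. Pick future doses from the BME-free curve.

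Now establish that the death is ferroptosis. Look for rescue with 1 µM ferrostatin-1 or liproxstatin-1, and for BODIPY-C11 oxidation, using cells without GFP because the signals overlap.

What if BME has to stay? Then survival proves little, and you can turn to GPX4 knockout cells, maintained in ferrostatin-1 until you withdraw it. And if erastin fails even without BME, measure Slc7a11, since your neurons may not express its target.

Finally, the evidence here is slim, other laboratories have had mixed results, and radical scavenging is only a proposed explanation. Let your own two curves tell you whether the effect applies.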